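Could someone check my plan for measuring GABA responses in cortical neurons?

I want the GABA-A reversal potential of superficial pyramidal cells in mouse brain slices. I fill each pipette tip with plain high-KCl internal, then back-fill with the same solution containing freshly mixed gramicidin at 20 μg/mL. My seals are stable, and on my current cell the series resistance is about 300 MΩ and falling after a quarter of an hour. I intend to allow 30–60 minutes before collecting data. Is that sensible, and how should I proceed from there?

Best answer: Allowing 30–60 minutes is standard, and its weakness is that it can tie you to a patch that will never open. That matters in living mouse cortex when the pipette contains warm, fresh gramicidin at 80 μg/mL right to the tip. Usable patches there perforate within about 10 minutes, and those still over 100 MΩ reportedly stay unusable.

You are using a conventional, slow slice preparation. Your gramicidin is a quarter as concentrated and has to diffuse through plain solution before it reaches the membrane. A resistance that is high but falling at 15 minutes is expected, so carry on with your plan.

1. Note when the gigaseal formed, and count your 30–60 minutes from then.
2. Apply a −10 mV step every few minutes. Divide 10 by the transient's peak in nA to get series resistance (Rs) in MΩ. Average the estimates from the measured peak and from an exponential fit extrapolated to the start of the step.
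3. Wait for Rs to flatten out below your acceptance limit, such as 100 MΩ. If it has not done so within the hour, try another cell with a new pipette.
4. Evoke GABA-A responses at several holding potentials, rechecking Rs as you go.
5. Correct the voltages for the drop across Rs. With online compensation off, you can use Vm = Vcommand − 0.9 × I × Rs, with voltages in mV, I in nA, and Rs in MΩ. Read off the voltage at which the response reverses.
6. Watch for a sudden, lasting shift of the reversal toward 0 mV. That means the patch has ruptured and pipette chloride has entered, so discard the data from then on.
7. Finish by breaking in deliberately. The same shift should appear if the patch was intact during your measurements.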